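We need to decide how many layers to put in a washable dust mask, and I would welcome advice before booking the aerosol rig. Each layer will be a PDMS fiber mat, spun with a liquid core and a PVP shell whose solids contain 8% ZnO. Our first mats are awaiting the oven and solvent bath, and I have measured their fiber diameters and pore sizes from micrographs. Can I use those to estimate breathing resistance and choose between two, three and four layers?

Base the layer count on airflow through finished mats, because the pores you measured may vanish. ZnO in the shell can leave the silicone merging into a nearly impermeable film when the PVP comes off, however regular it looks now. Cure, wash and test one piece before booking anything.

Meanwhile, prepare replacements with the ZnO added at the end. Use an unfilled shell, collect on mesh heated to 100 °C, and continue heating for 24 hours. Following three ethanol washes, soak the supported mats in 0.1–0.35 mg/mL ZnO in isopropanol. Provide 4–14% of their weight in ZnO, dividing that amount by the concentration to obtain the volume. Give them two hours of 365 nm light at 5 mW/cm², then rinse and dry.

Inspect for fusion and measure several mats alongside plain controls, since scatter is considerable. Then test real stacks against a mask benchmark of roughly 80–180 L/(m²·s) at 100 Pa. Take the breathable stacks to the aerosol rig. Alcohol drains electrostatic charge, so expect a single layer to catch only around two thirds of submicron particles.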